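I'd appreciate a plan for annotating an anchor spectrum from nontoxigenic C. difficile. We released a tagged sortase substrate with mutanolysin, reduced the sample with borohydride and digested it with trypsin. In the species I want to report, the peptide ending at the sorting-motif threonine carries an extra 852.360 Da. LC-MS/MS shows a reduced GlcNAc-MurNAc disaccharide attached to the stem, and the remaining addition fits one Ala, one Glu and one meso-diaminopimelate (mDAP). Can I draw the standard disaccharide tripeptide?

Yes, draw the standard form with L-Ala first. That amino acid composition is ambiguous when a sugar-free stem comes from intact cells treated with a presumed amidase such as CD27L. There, L-Ala may have been removed, leaving a stem of equal mass that starts at D-Glu and ends in D-Ala. Your stem still carries MurNAc, which is joined through L-Ala. A cut after L-Ala would have removed the sugars too, so your single alanine occupies position 1.

Annotate the spectrum in the ordinary way.

1. Account for the addition as 372.164 Da of tripeptide plus 480.196 Da of reduced disaccharide.
2. Label the loss of GlcNAc (203.079 Da) and the loss of both sugars.
3. Use the backbone fragments to confirm that the protein's peptide ends at threonine.
4. Find threonine-containing y ions carrying only mDAP (+172.085 Da) to identify the attachment residue.

Show D-Glu second and mDAP third, and mention in the legend that the configurations are inferred from known wall chemistry.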